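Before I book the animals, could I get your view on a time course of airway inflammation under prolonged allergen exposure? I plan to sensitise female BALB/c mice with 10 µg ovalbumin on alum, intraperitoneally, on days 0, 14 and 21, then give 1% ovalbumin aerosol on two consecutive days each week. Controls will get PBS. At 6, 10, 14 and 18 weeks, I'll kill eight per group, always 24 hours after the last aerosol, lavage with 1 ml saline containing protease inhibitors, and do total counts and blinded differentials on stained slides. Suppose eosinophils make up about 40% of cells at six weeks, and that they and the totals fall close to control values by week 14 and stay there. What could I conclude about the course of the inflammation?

A fall from 40% eosinophils to near control values, accompanied by falling totals, is too large to attribute to variable fluid recovery. It is also biologically plausible, because repeated ovalbumin inhalation commonly dampens the allergic response in mice. Sampling consistently at 24 hours makes the groups comparable. An earlier peak after each challenge could in principle escape detection, but airway eosinophilia normally lasts for days, so it would be unlikely to disappear within that interval.

The more important issue is which compartment is being counted. Lavage collects cells that have crossed the epithelium and can be washed free. During acute eosinophilic inflammation, these are a reasonable guide to events in the tissue. Under prolonged exposure, however, the infiltrate tends to shift towards lymphocytes, plasma cells and macrophages in cuffs and aggregates around bronchi and vessels. These cells wash out poorly, as do mast cells in the wall. The relationship between lavage and tissue can therefore change over the very period being studied. Even a moderate persistent infiltrate would turn a conclusion of resolution into one of altered, chronic inflammation, and that is a realistic outcome with continuing weekly challenges. Tissue eosinophils will probably decline too, but mononuclear infiltrates and structural changes may well remain.

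The supported conclusion is that the eosinophilic response in the airspaces is strong at six weeks and has largely subsided by week 14 despite continued exposure. The counts would not establish that airway inflammation has resolved, or that immunological tolerance is the cause. Before booking, the plan should include tissue from the same mice at every time point, ideally by tying off one lung for fixation and lavaging the other with a proportionally smaller volume. Scoring peribronchial and perivascular infiltrates, tissue eosinophils, mucus and collagen would distinguish resolution from persistence in the wall without requiring extra animals.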